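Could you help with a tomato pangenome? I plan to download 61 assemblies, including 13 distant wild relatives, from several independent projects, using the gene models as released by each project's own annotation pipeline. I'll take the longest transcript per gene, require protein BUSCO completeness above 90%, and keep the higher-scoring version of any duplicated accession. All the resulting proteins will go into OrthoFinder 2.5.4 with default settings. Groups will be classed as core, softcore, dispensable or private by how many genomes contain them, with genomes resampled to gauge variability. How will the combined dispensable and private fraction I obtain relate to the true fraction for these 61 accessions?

I start from what OrthoFinder was built for, which is grouping supplied proteins across species. Reading its output as presence and absence assumes that a gene present in two genomes is equally likely to be annotated in both. Your inputs lack that property. Pipelines differ in repeat masking, transcript evidence and treatment of short or split genes, so identical DNA can yield a gene in one project and nothing in another.

Could that be small beside real variation? Tomato has roughly 35,000 genes, and pipelines can disagree by thousands, rivalling or exceeding real differences between cultivars. BUSCO won't protect you, because it tests conserved, easily annotated genes. Even independent omissions of 1% per genome would leave only about 54% of universal genes scored in all 61. Softcore absorbs those scattered misses, but project-wide omissions and spurious models land in dispensable or private. Divergent wild orthologues may also split into separate groups, though I expect that to matter less.

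So I expect your fraction to overestimate the truth, probably substantially, and resampling will preserve the bias. I would reannotate all assemblies with one masking and annotation pipeline, then check absences by aligning representative genes to the DNA. Comparing your duplicated accessions before discarding them will roughly gauge the artificial variation.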